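Around the molt, a shore crab's hormone-storing organs turn almost transparent and tear very easily. Lose a few small regions and you lose most of one hormone, although a control peptide spread throughout barely changes. So a preparation can pass inspection while lacking the very part you came for.

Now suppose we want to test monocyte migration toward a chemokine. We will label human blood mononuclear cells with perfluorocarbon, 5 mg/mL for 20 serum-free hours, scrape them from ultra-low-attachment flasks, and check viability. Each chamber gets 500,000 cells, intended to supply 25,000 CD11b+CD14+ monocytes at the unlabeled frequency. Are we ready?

Notice that we are trusting a harvest to preserve proportions, when any component that resists collection will be shortchanged. Our fragile regions are the monocytes, which may stick once labeled, and our misleading control is viability. Unlike torn tissue, they might also be present but disguised by internalizing CD14. Nobody knows which, but we could mistake either for poor migration.

So, not yet. Labeling can depress the measured fraction 8- to 17-fold despite special flasks, scraping and healthy cells. That figure is provisional, but plan on 5–12% of baseline, just 1,250–3,000 recognizable monocytes per chamber. First measure monocyte recovery against paired unlabeled cultures, adding CD33 with HLA-DR to find disguised cells. Then express migration relative to the monocytes actually loaded.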